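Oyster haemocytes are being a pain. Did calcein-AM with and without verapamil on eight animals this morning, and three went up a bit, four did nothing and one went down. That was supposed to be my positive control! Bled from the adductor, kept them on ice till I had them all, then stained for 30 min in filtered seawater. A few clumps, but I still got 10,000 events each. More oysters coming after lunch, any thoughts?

I'd suspect clumping and uneven waiting first, since haemocytes aggregate quickly, even on ice. Bleed two or three oysters at a time, dilute straight into cold seawater, filter through 40 µm mesh, match cell counts and stain promptly. If they still clump, bleed into marine Alsever's and wash.

Too much dye can also hide inhibition. On the first few, try 0.1 and 0.5 µM calcein-AM with vehicle, 10 or 50 µM verapamil added 15 minutes beforehand. Incubate at about 18°C, because cold pumps barely work.

Compare live singlet medians within each animal, gating granulocytes and hyalinocytes separately since their proportions vary. Duplicate vehicle tubes will show your noise.

Verapamil isn't a dependable positive control here, so include 10 to 25 µM MK-571 if available. If only that works, MRP-type export is likelier.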